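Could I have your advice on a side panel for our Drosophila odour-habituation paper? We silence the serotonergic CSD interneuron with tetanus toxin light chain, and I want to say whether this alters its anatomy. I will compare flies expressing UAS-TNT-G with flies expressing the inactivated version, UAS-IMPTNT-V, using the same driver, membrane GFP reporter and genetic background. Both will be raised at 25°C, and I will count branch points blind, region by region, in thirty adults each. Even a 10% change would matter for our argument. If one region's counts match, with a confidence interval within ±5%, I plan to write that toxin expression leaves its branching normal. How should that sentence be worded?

What I would have in hand is a difference in branch counts between two groups of flies, both expressing a tetanus toxin light chain. The proposed sentence compares toxin-expressing neurons with normal ones. I need to see whether the first can be zero while the second is not.

The measurement itself looks sound to me. Blind counting handles observer bias, and the shared driver, reporter, background and temperature remove the obvious differences in labelling and development. Each genotype carries the same number of UAS constructs, so GAL4 dilution should be comparable. I am not worried about mistaking low power for equivalence either, since an interval within ±5%, with the fly as the unit, excludes the 10% change that matters. Counting by region stops gains in one area cancelling losses in another, provided the claim stays with the region named.

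The baseline is where I hesitate. IMPTNT is the right control for asking what synaptobrevin cleavage does, precisely because it shares the rest of the treatment. But anything else caused by sustained expression of that foreign protein, or by any residual activity, could be present in both groups and cancel out. If both had 15% more branches than a neuron expressing GFP alone, I would see the same excellent match. I have no evidence that this happens here, but the design cannot reveal it, and more flies would only sharpen the same comparison.

Does that gap matter for a side panel? I think it does for the word “normal”, because a modest shift would affect the argument. Supporting that word would take a matched group without either light chain. The existing comparison still supports a useful, narrower statement.

I would write: “Branch-point number in [region] was equivalent in CSD neurons expressing active and inactivated tetanus toxin light chain (difference X%, 95% CI Y to Z; thirty flies each).” I am confident in that wording. Leave out “normal”, because an effect shared by both proteins remains an untested risk.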